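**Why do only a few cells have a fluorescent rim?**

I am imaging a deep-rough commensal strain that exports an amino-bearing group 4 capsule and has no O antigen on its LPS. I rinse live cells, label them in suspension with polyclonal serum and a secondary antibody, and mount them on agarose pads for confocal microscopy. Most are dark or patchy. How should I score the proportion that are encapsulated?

Capsule without a firm anchor can be lost during labeling, so dark cells may have been encapsulated. Before scoring, repeat with gently pelleted, unrinsed cells rocked overnight at room temperature in PBS plus 0.5% formalin. Only then wash and label them. Formaldehyde probably secures the polymer through its amino groups, and polyclonal recognition can persist.

This rests on flow cytometry of one polymer, so image live and fixed halves of your cultures. Keep fixation if the rims become brighter and more consistent while polymer-negative and preimmune controls remain dark.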